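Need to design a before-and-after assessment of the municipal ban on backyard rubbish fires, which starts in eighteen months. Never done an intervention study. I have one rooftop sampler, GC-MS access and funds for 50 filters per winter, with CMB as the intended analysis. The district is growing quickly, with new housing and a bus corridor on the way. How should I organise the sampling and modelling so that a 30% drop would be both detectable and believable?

Start this winter, aiming for two winters before and two after. With 60% daily variability, 100 independent samples per period should detect a 30% drop, but weather differences between winters can mimic one.

- Collect about 45 daily filters, one every other day, plus five field blanks. Keep the site and methods fixed.
- Make 1,3,5-triphenylbenzene your primary outcome, with CMB on fixed profiles estimating mass. If homes burn gas or LPG, include it in both periods, or its PAHs can inflate the rubbish estimate as housing grows. Rerun without it to check sensitivity.
- Regress log concentrations on wind, mixing height, temperature and rain. Compare with levoglucosan and hopanes, but avoid normalising to EC, which buses will change.
- Log construction, household fuels, traffic and fire counts, since growth could mask success.
- Freeze filter portions and analyse both periods in mixed batches.

An area without the ban would add the most credibility, so borrow a sampler or archived filters if possible.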